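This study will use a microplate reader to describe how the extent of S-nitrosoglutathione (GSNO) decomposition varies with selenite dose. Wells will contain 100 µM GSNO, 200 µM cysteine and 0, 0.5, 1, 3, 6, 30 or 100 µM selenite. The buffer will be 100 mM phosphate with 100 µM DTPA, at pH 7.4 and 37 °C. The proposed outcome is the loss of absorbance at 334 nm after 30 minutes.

Every well will be read as a time course, and estimates of extent will come from the 0.5–3 µM wells. In this mixture, selenite at about 10 µM or more makes absorbance fall and then recover as secondary products form. A single final read would understate decomposition at the top doses, even with A500 subtracted. The products arise in the solution, so using a plate does not avoid them.

1. We will read GSNO alone in a UV-transparent plate, then add selenite followed by cysteine. Additions will be small and final volumes equal.

2. Spectra will be collected every 30 seconds for 30 minutes. We will start only as many wells as the reader can scan at that pace, because the minimum can pass within the first few minutes.

3. Each run will include selenite-free controls and GSNO-free blanks at each dose. The blanks will be plotted but not subtracted, as GSNO may change how the products form.

4. For each well, we will plot A = A334 − A500, calculate (A_start − A_min)/A_start, and inspect the spectra for loss of the 334 nm band. The 6 µM wells will not be presumed free of interference.

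5. Rates will be compared through b, obtained by fitting A(t) = c + a·exp(−bt) to the descending portion only. This is a working comparison, since product absorbance may bias the fit.

6. Nitric oxide release will be confirmed by a Griess assay showing more nitrite than in the controls. Recovery may be only about 70%, and that alone will not be taken as evidence of remaining GSNO.

The slower, low-dose reactions will be reported as extents at their own doses, without extrapolation. For the high doses and any other trace that rebounds, products may already absorb at the minimum, so we will report the calculated fraction as a lower bound alongside the time of that minimum.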